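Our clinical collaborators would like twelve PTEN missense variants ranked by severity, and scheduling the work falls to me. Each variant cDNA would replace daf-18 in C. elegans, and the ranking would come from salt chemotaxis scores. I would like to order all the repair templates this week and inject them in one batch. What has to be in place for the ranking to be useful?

Ranking needs a reference that rescues. With only the daf-18 promoter and 3′ UTR around it, even correctly inserted, transcribed normal PTEN can resemble a null, leaving no range in which to place variants. One copy rescues at least partly when built as native promoter, GFP::T2A, cDNA, unc-54 3′ UTR and retained selection cassette. Since the decisive part is unknown, I will copy everything. I will make the reference first and confirm rescue beside wild type and a matched null. Only then will I order the twelve, plus a known inactive control, in that identical layout.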